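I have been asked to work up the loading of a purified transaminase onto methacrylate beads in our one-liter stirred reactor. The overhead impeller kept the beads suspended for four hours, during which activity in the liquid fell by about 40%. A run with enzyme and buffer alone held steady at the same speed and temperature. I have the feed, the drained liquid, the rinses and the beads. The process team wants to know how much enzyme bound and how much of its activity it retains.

The stable run had no beads in it. It shows that the enzyme tolerates the impeller, but stirring with a solid can inactivate dissolved enzyme that survives stirring alone. Some of that 40% may be inactive protein in the drained liquid. With most of the enzyme unbound, I could report roughly twice the true yield and half the true effectiveness. Both numbers need to rest on protein.

1. I will confirm that the feed is nearly pure, since total protein would not track my enzyme if it bound selectively from a mixture.
2. I will measure total protein and activity in the feed (P₀, A₀) and in the drained liquid plus rinses (P₁, A₁), in replicate. Buffer stirred with beads will be my protein blank.
3. I will inspect the liquid and vessel for precipitate, which would pass for bound protein.
4. I will assay a weighed portion of rinsed beads under the same conditions and scale up to the whole batch to get A_obs.
5. I will compare a₀ = A₀/P₀ with a₁ = A₁/P₁. Binding alone leaves them equal, so a drop beyond replicate error points to inactivation in the liquid.
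6. I will calculate yield as (P₀ − P₁)/P₀ and effectiveness as A_obs/[(P₀ − P₁) × a₀].
7. I will mark (A₀ − A₁)/A₀ as apparent. Until the protein results arrive, it is only a ceiling on yield, and A_obs/(A₀ − A₁) is a floor on effectiveness.

If specific activity has dropped, I will try a slower impeller setting and also compare units per gram of beads, because faster stirring may still give the more active catalyst.

The twofold figure rests on little evidence, so my own balance must show the size in this reactor. Unfolding at the solid surface is only a suspected explanation, and I will describe it that way.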